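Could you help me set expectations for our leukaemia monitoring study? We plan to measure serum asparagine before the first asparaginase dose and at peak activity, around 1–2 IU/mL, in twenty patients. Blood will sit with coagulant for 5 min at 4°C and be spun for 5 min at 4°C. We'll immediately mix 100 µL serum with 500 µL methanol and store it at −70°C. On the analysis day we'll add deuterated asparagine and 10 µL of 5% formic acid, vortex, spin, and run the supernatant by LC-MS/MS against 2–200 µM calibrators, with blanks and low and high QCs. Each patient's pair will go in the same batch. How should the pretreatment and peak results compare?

Let's follow an asparagine molecule. Before treatment, it meets no drug and should survive our short, cold preparation. At peak, it enters blood whose enzyme can hydrolyse 1,000–2,000 µM per minute at saturation. It survives roughly seconds or less, so supply from tissues cannot maintain much in circulation.

If it reaches our tube, it faces another ten minutes with the enzyme, which chilling only slows. We could certainly lose it there. To change our reported result, though, the circulating concentration would have to exceed 2 µM, and at this activity it should already be well below that. This loss matters more at low activities, when asparagine is returning.

Next our molecule meets five volumes of methanol. Could hydrolysis continue, given that acid arrives only on analysis day? About 83% methanol precipitates and largely inactivates the enzyme, and −70°C effectively halts what remains. Any trace activity during warming would act on a peak sample that is already depleted, while the pretreatment sample contains no drug. Neither result should change.

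We should therefore expect roughly 40–80 µM before treatment and values below the 2 µM calibration limit at peak in essentially all twenty patients, a fall of more than about 95%. We should report those as below 2 µM, without extrapolating a residual concentration. If we later study recovery as the drug wears off, we should validate an immediate enzyme quench at collection.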